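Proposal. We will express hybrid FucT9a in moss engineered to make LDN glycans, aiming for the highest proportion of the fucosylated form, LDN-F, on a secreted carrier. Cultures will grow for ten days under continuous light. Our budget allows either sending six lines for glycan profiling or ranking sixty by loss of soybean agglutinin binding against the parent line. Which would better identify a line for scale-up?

Review. The larger screen equates a difference from a control with the amount of one product. Such differences run high when the treatment brings along something that the control lacks. In searches for RNA-binding proteins, for example, crosslinked samples carry extra free protein through extraction, so even reproducible enrichment over a separately processed control exaggerates binding.

Here the added enzyme may bring a second kind of nonbinding glycan, for which the parent line cannot correct. The lectin misses GalNAc masked by fucose, but it also misses branches that have no GalNAc. You might scale up an apparently perfect line containing little LDN-F.

This is a known property of FucT9a in Nicotiana benthamiana, where complete loss of binding accompanies substantial fucosylated terminal GlcNAc. Schistosome FucTD and FucTE suppress binding with mostly LDN-F instead. The balance in moss has to be measured, so profile the six, and include a FucTD line if possible. Request PNGase A release and mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Both fucosylated products should resist, with LDN-F heavier by 203 Da. Rank lines by its share of the digested spectrum.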